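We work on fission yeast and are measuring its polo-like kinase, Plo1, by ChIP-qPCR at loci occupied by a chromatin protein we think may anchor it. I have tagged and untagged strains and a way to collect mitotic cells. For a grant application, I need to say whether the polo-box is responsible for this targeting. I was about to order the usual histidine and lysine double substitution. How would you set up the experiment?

Order a cleft mutant as well. Your substitutions remove the phosphate pincer, and in budding yeast Cdc5 that leaves half or more of the ChIP signal at cohesin. Nearly complete loss takes W517F/V518A/L530A or W517F/H641A/K643M, which both alter the peptide-binding cleft. This knowledge comes from a single kinase and partner. The pincer may suffice for yours, so compare both types in cells.

Align Plo1 with Cdc5 to find the equivalent positions, including the conserved tryptophan. Express each tagged allele from the native promoter. Plo1 is essential, so retain a repressible wild-type copy and establish how long depletion takes. At several loci, convert ChIP/input into a retained fraction: (mutant − untagged)/(wild type − untagged).

If both alleles approach zero, the pincer was enough. If only the cleft allele does, the pincer mutant was probably still docking. Consider another recruitment route only where signal survives cleft disruption.

Finally, confirm equal protein levels. Since cleft substitutions might impair folding, also mutate groups of the anchor's serines and threonines to alanine, including non-Cdk sites, and verify that it stays on chromatin.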